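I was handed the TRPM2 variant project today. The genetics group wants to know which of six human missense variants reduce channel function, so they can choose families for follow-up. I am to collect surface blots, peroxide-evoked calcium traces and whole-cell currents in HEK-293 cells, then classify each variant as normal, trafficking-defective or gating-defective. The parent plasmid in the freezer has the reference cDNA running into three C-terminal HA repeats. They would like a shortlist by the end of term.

The natural first move is to put all six mutations into that plasmid and accept a surface band as proof that the reference is healthy. But human TRPM2 with triple HA on its tail reaches the membrane while hardly responding to H2O2, and its currents stay small even at high ADP-ribose. I would be looking for loss of function against a reference that had already lost most of it. Harmless and damaging variants could look alike.

So the parent needs fixing first.

1. I will mutate the codon immediately after the first HA repeat to a stop. Leaving one copy largely restores activity. The trouble probably involves the neighboring NUDT9H gating domain, but a flexible linker is untested, so I won't rely on one.

2. I will sequence the insert, checking that the channel joins HA in frame and that the other two repeats fall after the stop.

3. I will transfect this plasmid alongside untagged TRPM2 and a mock control, then record Fura-2 responses to 10 mM H2O2.

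4. I will patch all three groups at 0.2 and 0.6 mM ADP-ribose, with 1 µM free calcium in every pipette. Dividing peak current by capacitance gives me current density. The rescue has only thin recording evidence behind it, so I need to see how close it comes to untagged.

5. I will check that one HA is visible after biotinylation, which isn't established. A weak band means more protein or better blotting conditions, with no extra epitopes.

6. Once the parent passes, I will build the variants and repeat these measurements. Low surface signal with normal total protein will suggest a trafficking defect. Normal surface signal with weak responses will point to gating or conduction.

Before anyone contacts a family, I will confirm the shortlisted variants without a tag.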